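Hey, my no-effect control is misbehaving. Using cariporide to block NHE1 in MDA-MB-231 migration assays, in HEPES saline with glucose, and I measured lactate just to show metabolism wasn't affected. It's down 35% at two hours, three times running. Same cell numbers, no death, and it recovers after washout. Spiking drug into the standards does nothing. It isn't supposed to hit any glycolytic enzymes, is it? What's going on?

You've probably slowed glycolysis indirectly. Cariporide isn't known to inhibit glycolytic enzymes, but without bicarbonate, cells rely heavily on NHE1 to remove acid. Blocking it lowers cytosolic pH, which reversibly inhibits phosphofructokinase. Just 0.1 to 0.2 units could explain your drop, though sensitivity varies between lines.

The quickest test is to repeat it alongside saline containing 25 mM bicarbonate under 5% CO2, matching pH and osmolarity. Bicarbonate transporters should largely restore lactate output. Confirm with calibrated BCECF, expecting greater acidification in HEPES alone.

If the drop persists, check that cytosolic pH recovered, and titrate cariporide over 1 to 10 µM to check you aren't overdosing. You can also measure lactate in the cells, but accumulation alone wouldn't show that export is limiting, since build-up can itself restore efflux.

Reduced glycolysis could contribute to your migration result, so try a 2-deoxyglucose dose that lowers lactate by 35%. If migration holds up, that gives you the control you wanted.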